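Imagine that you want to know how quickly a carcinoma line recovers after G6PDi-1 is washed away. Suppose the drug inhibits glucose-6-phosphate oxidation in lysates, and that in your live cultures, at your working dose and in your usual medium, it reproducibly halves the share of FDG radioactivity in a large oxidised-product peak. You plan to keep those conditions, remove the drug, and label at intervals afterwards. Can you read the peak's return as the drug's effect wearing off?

The detail that matters is that the fall occurs in live cultures, with FDG itself, under the conditions you will be using. That lets you read this experiment in the ordinary way.

When would you have to stop and think? You would if your only evidence came from lysates and glucose-6-phosphate. Such evidence may not tell you even which way the tracer will respond. In intact HT29 cells, both G6PDi-1 and DHEA can increase FDG uptake and the oxidised share, although knocking down G6PD reduces that share. Laboratories do not all see the same thing, which is why you check the direction in your own cells. In our example you already have that answer, and the direction is down.

So let us design the washout. Seed matched dishes and divide them into three groups. One gets vehicle, one stays in drug throughout, and one gets drug followed by drug-free medium. Wash all three in the same way, so that a medium change cannot masquerade as recovery. Keep the dose and glucose concentration as they were.

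At each chosen interval, label a fresh set of dishes with FDG for the same length of time. Wash, extract and run the radio-HPLC. Record uptake per cell, and divide the oxidised peak's radioactivity by the total to get its share. Each point reflects the whole labelling window, so space your intervals accordingly.

Now calculate recovery. Take the washout share minus the continuous-drug share, and divide it by the vehicle share minus the continuous-drug share. Zero means that the full effect remains, and one means that the cells are back at the vehicle level. Use controls from the same time point, and repeat with independent cultures.

Plot that fraction against time since washing, and report its climb as recovery from the drug's effect on FDG metabolism.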